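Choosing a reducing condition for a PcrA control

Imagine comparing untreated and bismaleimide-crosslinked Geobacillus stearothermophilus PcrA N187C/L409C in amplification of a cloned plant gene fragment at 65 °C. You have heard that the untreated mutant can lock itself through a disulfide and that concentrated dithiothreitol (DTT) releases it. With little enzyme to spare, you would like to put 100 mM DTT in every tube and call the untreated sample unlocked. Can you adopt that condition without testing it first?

Run both enzymes through a short DTT series before committing to a dose. You can rely on the underlying chemistry for this mutant in this assay. The two cysteines form a disulfide on their own, and high DTT breaks it while largely sparing bismaleimide-crosslinked enzyme. The untreated protein drives amplification at the routine 10 mM, and inhibition requires more than roughly 50 mM.

That makes 100 mM a reasonable candidate, but it does not guarantee the best separation or complete reduction of your preparation. Leftover disulfide matters. If activities add linearly and the two locks are equally effective, a control that remains one-quarter locked limits apparent activation to fourfold. The series needs only eight conditions, and it supplies the comparison you wanted anyway.

Begin with two aliquots of a single preparation. Reduce one, remove the reductant and add bismaleimide at once. Leave the other untreated. Bring them to the same limiting concentration, so that a loss of helicase activity will show, and run amplification with each in 0, 10, 50 and 100 mM freshly prepared DTT. Pick the concentration that holds back the untreated enzyme most while sparing its crosslinked partner. Should none distinguish them, a single-cysteine variant is worth trying as the control.

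If you want to reduce the protein beforehand, a starting condition to try is 100 mM DTT at pH 8 for 30–60 minutes at room temperature. The bond can reform, so both amplification mixtures still need your chosen dose. A claim of complete reduction also needs direct evidence. Quench a sample with acid, alkylate it under denaturing conditions, and use mass spectrometry or a nonreducing gel with oxidized and reduced standards.

Accept without further testing that the untreated mutant should be treated as at least partly locked, and spend your enzyme on the paired series to choose the dose.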